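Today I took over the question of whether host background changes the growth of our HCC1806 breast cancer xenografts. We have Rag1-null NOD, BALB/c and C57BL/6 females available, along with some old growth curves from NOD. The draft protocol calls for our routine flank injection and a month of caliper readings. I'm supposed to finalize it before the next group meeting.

If all three strains grew equal flank tumors, I still couldn't say that background is unimportant. Location can determine which host effects show. With MDA-MB-231, strain differences can emerge only subcutaneously, whereas the effect of losing a stromal gene can emerge only in the mammary fat pad. That is thin guidance for HCC1806, so my main change is to randomize each strain between flank and fourth fat pad.

I'll keep age, cell preparation and dose identical, and avoid Matrigel if the cells engraft without it. A pilot at both sites will set group sizes and a comparison day before tumors pass roughly 500 mm³.

I'll take the log of length × width²/2 and fit strain, site, time and their interactions, allowing a random effect for each mouse. The key test is strain by site, accompanied by strain ratios and confidence intervals for each location. NOD versus C57BL/6 in the flank is my sensitivity check. Wherever growth matches, my conclusion will name that site, dose and time.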